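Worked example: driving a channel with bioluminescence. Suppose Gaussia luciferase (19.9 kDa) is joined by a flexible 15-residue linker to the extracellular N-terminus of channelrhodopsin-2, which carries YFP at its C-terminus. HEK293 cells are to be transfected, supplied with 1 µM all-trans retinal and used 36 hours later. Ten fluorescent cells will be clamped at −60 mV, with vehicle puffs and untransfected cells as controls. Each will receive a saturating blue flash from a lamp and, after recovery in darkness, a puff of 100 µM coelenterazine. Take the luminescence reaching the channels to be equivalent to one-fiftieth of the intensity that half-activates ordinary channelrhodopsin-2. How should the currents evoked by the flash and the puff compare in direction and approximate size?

Our electrode measures net membrane current. Channelrhodopsin-2 passes cations and reverses near 0 mV, so at −60 mV opening it gives inward current, whether the blue light comes from a lamp or from luciferase. With simple saturation, one-fiftieth of the half-activating intensity gives us 0.02/1.02, or about 2% of maximum.

Could the attached luciferase hinder the channel? It sits outside the cell on a flexible linker, while the retinal is buried within the membrane helices, so a large sensitivity shift is unlikely. Any reduction in conductance or surface expression would scale both currents together and cancel from our ratio.

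Could the puff itself imitate such a small signal? If bioluminescence did nothing, we would see only mechanical, solvent or direct coelenterazine effects. Vehicle puffs and untransfected cells reveal those, and YFP carries no current of its own.

We therefore expect both currents to be inward, with the puff giving roughly 2% of the flash response, or about fiftyfold less. For illustration, a 1 nA flash current would correspond to about 20 pA. The flash response will peak quickly, while the puff response will rise more slowly and fade as substrate disappears.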